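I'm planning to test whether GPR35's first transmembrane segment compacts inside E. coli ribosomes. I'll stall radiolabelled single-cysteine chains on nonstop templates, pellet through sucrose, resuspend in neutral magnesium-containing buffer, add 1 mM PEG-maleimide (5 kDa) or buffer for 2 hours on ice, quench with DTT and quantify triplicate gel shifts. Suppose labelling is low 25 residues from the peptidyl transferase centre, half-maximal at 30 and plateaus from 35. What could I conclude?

Your ruler is the tunnel, which is roughly 100 Å long. At about 3.4 Å per residue, an extended chain spans it in around 30 residues. A helix advances only 1.5 Å per residue, so a fully helical 20-residue segment would delay exposure by roughly 11 residues, moving your midpoint beyond 40.

Could PEG-maleimide reach inside and make a compact chain look extended? It would need to penetrate nearly 40 Å further than it does for extended chains. A 5 kDa PEG coil is roughly 4 nm across, against 1 to 2 nm for most of the tunnel, so some entry into the vestibule is plausible but deep entry is unlikely. Released chains could also label falsely, but pelleting and magnesium limit that, and your low signal at 25 residues argues against both problems.

You could conclude that the chain between the cysteine and the peptidyl transferase centre is largely extended, so the part of the first transmembrane segment lying there has not substantially compacted in these stalled complexes. Check which residues that interval covers in each construct. A single helical turn could escape detection without a matched extended standard, and folding in the vestibule or after emergence remains possible.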